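A hasty reader of breast tumour data would call helper T cells bearing both CD25 and CD127 conventional, as they mostly are in blood. In tumours they can resemble regulatory cells, possibly because they are converting. The blood rule then exaggerates how many clones the two lineages share.

Counts of circulating tumour cells suffer from a related assumption. Anything carrying CD45 is discarded as a white blood cell, yet some tumour cells carry it too, probably acquired from white cell vesicles, and are thrown away. In both cases, a rule collects cells that its authors never considered.

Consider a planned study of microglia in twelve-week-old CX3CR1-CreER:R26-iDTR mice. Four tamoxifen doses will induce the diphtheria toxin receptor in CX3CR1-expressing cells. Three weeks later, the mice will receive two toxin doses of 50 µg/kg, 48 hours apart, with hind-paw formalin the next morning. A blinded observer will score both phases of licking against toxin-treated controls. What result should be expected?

Here again, membership of a cell type rests on a marker rule, now applied across a whole animal. Whatever else satisfies the rule is treated identically, and its properties are assigned to the named population.

CX3CR1 corresponds to CD45, and the toxin to the discarding step. The unintended casualties are macrophages in the dorsal root ganglia, which can promote pain. Like the misfiled T cells, they lend their properties to the wrong group. The second phase will probably shrink while the first survives, but assigning that whole change to microglia risks overstating their role. The size of the bias is unmeasured.

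Waiting three weeks after tamoxifen does not save ganglion macrophages. Unlike cytometry events, killed cells cannot be reclassified, so separation depends on recovery rates. Move formalin to day 3, counting the last toxin dose as day 0. Ganglion macrophage numbers are then restored, while spinal microglia remain largely absent. Because macrophage depletion can also reduce the second phase alone, that pattern cannot certify selectivity. In the tested mice, count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Only the spinal count should be well below control.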